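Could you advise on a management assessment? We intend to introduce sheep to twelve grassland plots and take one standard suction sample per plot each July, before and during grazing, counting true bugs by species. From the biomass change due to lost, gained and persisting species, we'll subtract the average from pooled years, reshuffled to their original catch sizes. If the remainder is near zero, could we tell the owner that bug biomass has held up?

I'm afraid you couldn't. Your definition of chance would be built from the before and after data together. When a correction inherits the difference under investigation, a small remainder can mean simply that the difference has been subtracted from itself.

Here it is inherited through the catch sizes. Imagine that every species halves under grazing. Each shuffled later sample also holds half as many bugs, and on average half the biomass, so the expected remainder is zero. Pooling also lets real species replacement into the baseline. The owner could be reassured about a field that had lost half its bugs.

Use a baseline across which no time has passed. Split every July's sample at random into halves A and B, drawing the size of A from a Poisson distribution with a mean of half the count, and allowing neither to be empty. Partition each half against its partner to get the zero-year values. Then follow A against A and B against B across years, reporting biomass per half-sample. Base your statement on how far the components depart from their zero-year values, and on whether the intervals exclude a loss that would matter to the owner.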